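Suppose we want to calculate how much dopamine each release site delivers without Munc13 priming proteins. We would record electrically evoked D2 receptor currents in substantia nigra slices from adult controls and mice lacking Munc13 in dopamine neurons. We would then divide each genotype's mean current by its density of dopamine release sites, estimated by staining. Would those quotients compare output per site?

The staining selects dopamine neurons, but the electrode doesn't. Write current as I = R + S, where S is reversibly removed by the α2 adrenergic agonist UK14,304. In these slices, S is about I/2 in mutants and I/6 in controls. If S comes from norepinephrine axons, which is likely but unproven, relative output per site is inflated by (5/6)/(1/2), roughly 1.7-fold.

Therefore, in both genotypes, measure I, then R after eight minutes in 1 µM UK14,304. Confirm recovery with eight minutes of the antagonist idazoxan (1 µM). Report both amplitudes and both quotients.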